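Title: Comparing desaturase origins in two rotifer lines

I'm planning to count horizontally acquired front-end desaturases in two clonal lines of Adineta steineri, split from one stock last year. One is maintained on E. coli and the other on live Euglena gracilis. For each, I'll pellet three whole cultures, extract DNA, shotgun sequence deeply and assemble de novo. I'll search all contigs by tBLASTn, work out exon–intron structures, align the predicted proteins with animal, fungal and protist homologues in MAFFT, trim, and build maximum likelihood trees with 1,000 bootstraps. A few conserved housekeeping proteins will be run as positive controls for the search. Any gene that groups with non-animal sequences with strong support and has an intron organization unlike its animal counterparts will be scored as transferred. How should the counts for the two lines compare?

Lines separated for one year should carry essentially the same acquired genes, so any difference must be traced through the handling. The food is the critical reagent, because it also supplies DNA. Pelleting whole cultures collects Euglena cells along with rotifers and their gut contents, and deep sequencing can assemble their genes. Euglena gracilis has its own front-end desaturases, including Δ4, Δ5 and Δ8 enzymes, whereas E. coli has none.

Searching all contigs will recover these algal genes. They will group strongly with protists and have non-animal intron organization, satisfying both criteria without ever having entered a rotifer genome. Euglena's large genome may leave some fragmented, but even partial genes could score. The housekeeping controls show only that the search works, and all three cultures share the contamination.

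The Euglena-fed line will therefore probably show a falsely higher count, perhaps by a few genes, although the true counts should be equal. Rotifers should be washed and starved, or moved to E. coli for several generations, before extraction. The Euglena stock should be sequenced and its contigs excluded, and a candidate accepted only if reads link it to rotifer flanking genes at rotifer-like coverage. Genuine transfers should appear in both lines.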